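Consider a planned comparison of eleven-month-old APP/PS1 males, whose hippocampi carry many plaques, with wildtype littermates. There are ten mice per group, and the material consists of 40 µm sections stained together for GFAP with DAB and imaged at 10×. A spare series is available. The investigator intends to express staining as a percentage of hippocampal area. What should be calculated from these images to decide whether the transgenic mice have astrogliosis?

Coverage data arise when a threshold sorts pixels into positive and negative. Touching positive pixels form objects, which range from fragments of a process to clusters of astrocytes.

In a region of area A, let L be the area in large objects and S the area in all the others. Total coverage is T = 100(L + S)/A. Writing C = 100L/A for clustered coverage and R = 100S/A for the remainder, the difference between genotypes is

ΔT = ΔC + ΔR.

A positive ΔC therefore gives a negative ΔT whenever R falls by more than C rises. This can happen in plaque-rich mice, although the total more often rises in APP/PS1 animals. The equation does not say why R would be lower. GFAP loss away from plaques and stronger wildtype staining are both possible. Results differ among laboratories, so determine both signs in your own sections.

Since T cannot tell you C, measure each:

1. Take 7–8 sections spanning bregma −1.34 to −3.80 mm, coded to hide genotype.
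2. Trace the hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, since anatomical parts can cancel in the same way.
3. Apply a single cohort-wide threshold to the 8-bit images to obtain T.
4. Remove objects under 1400 µm² from that mask with ImageJ's Analyze Particles to obtain C. Using the same mask and outline is what makes the equation hold.
5. Average to one T and one C per mouse and region.
6. Repeat at three nearby thresholds with cutoffs of 700, 1400 and 2800 µm². If a sign changes, compare masks with originals and try repairing the segmentation or staining.

C is above zero in wildtype too, so linking clusters to plaques requires an amyloid co-stain. Report T and C together, and take a consistently positive ΔC as evidence of focal astrogliosis even when ΔT is zero or negative.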